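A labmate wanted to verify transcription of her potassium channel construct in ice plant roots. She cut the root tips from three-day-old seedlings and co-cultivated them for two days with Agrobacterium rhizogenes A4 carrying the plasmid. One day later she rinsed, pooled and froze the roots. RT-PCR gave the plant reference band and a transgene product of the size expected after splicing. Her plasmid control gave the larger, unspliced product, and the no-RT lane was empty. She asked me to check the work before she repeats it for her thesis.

Her sampling is appropriate, and she should repeat it as planned. Root harvests become a problem when young ice plant seedlings are infected with A. tumefaciens EHA105. That strain gives expression mainly in cotyledons and no detectable GUS staining in roots, even though cutting the root tip improves transformation. In that case I would tell her to collect cotyledons, since the wound is no guide to where expression occurs.

She used A. rhizogenes A4, however, which gives early expression in the roots as well as the cotyledons of most seedlings this young. Roots are the organ she cares about, and she has no reason to switch. Her timing also suits the strain, because expression is common one to two days after co-cultivation and becomes much less so within a week.

The general evidence for A4 is limited and does not fully exclude reporter activity from bacteria. Her own product is spliced, though, which bacteria cannot account for. She can keep the same harvest day and controls, and report that the construct is transcribed in roots.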